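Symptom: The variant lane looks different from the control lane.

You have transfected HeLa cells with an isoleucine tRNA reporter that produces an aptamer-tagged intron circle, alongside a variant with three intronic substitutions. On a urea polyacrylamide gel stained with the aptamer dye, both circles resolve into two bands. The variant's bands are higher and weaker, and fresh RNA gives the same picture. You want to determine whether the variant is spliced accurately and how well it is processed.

Likely causes: Consider RNA conformation or base modification first. Circles can remain structured in urea, so band position need not track length. Substitutions can slow a correctly spliced circle, and two bands can yield a single junction sequence. The evidence for this is narrow and the mechanism is unproven. Some mutations may really move a cut, so test each shifted construct.

What to do:

1. Note the slower migration and state that its cause has not been established. Keep altered cleavage and alternative splice sites out of your description until you have sequences.

2. Write out the circle expected from each construct with normal cuts, including the substitutions. Confirm that no insertion or deletion changes its length.

3. Reverse transcribe both RNAs and run PCR with divergent primers. Products spaced one circle length apart support circularity, because the reverse transcriptase can travel around repeatedly.

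4. Sequence the junctions and align them to the corresponding precursors. This is the deciding step. Extra exon bases or missing intron bases indicate changed boundaries. For the doublets, read several clones or each excised band, as a bulk trace can conceal a minor species.

5. If the junctions are identical, report that you detected no change in splice sites, however clear the shift. Present shape and modification as possible explanations.

6. Measure processing as a separate question. In each lane, calculate circle signal / (circle signal + precursor signal), counting both circle bands, and repeat across biological replicates. Compare circle and precursor with a loading control too, since precursor decay raises the fraction artificially.

7. Check whether the variant simply fluoresces less. Run both precursors transcribed in vitro, stain with the aptamer dye, and then stain for total RNA. Divide the aptamer signal by the total RNA signal. A ratio below that of wild type suggests aptamer misfolding, which would confound your efficiency estimate.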